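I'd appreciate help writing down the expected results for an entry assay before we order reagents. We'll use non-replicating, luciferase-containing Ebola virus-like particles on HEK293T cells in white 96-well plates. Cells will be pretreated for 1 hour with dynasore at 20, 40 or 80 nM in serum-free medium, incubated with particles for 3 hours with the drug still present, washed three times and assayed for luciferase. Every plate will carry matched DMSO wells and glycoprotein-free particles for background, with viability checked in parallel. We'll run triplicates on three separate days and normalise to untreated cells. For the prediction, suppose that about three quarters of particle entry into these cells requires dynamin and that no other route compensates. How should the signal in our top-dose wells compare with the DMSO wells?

The expected signal depends on both the share of entry that requires dynamin and the fraction of dynamin actually inhibited. With three quarters of entry dependent on dynamin and no compensation, complete inhibition would leave about 25% of the background-subtracted DMSO signal.

The difficulty is the concentration. Dynasore inhibits dynamin with an IC50 of roughly 15 µM, and strong inhibition of endocytosis in cells usually takes about 80 µM. The planned top dose of 80 nM is a thousandfold below that working concentration and nearly 200-fold below the IC50. A simple binding estimate gives roughly 0.5% inhibition of dynamin, and thus about a 0.4% reduction in entry. Even if these cells were ten times more sensitive than expected, the reduction would be only around 4%. Serum-free medium avoids loss of drug to serum proteins, but neither that nor the pretreatment can close such a gap.

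The planned controls would not reveal this problem. Viability would be normal, glycoprotein-free particles would define background, and DMSO wells would behave as expected. None shows that dynamin was inhibited, so a flat dose response could be misread as dynamin-independent entry.

As written, the 80 nM wells should give essentially the same signal as the DMSO wells, about 100% within assay noise, as should the two lower doses. The series looks like a unit error and should be changed to 20, 40 and 80 µM, with matched DMSO and the parallel viability check retained. A fluorescent transferrin uptake control would confirm that dynamin-dependent endocytosis is blocked under the same conditions. With that correction, the top dose should give roughly 25 to 40% of the background-subtracted DMSO signal, approaching 25% as inhibition becomes complete.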